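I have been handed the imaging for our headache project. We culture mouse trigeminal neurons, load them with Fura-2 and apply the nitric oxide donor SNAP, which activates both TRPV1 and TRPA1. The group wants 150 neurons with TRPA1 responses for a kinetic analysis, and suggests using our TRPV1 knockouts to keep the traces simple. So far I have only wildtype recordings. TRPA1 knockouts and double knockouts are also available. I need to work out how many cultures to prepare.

A knockout can lose more responses than the deleted channel carries. In dorsal root ganglion cultures, deleting TRPV1 can almost abolish slow TRPA1 responses to SNAP, although acute blockade largely spares them. If I budget for the wildtype rate of about a quarter, I could fall short twentyfold. A good mustard oil response would not warn me, because that can survive.

The evidence is thin, the mechanism is untested, and labs using other agonists get mixed results. Many TRPV1 knockout neurons still respond to lidocaine or hemin. I therefore need to check our trigeminal cells before booking animals.

1. I will apply 3 mM SNAP for five minutes and put the threshold at the first minimum after the background peak in the fold-change histogram. I will split fast from slow onset near one minute, checking our latencies.

2. I will assign the components in wildtype cells with 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, started three minutes before SNAP.

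3. I will pilot every genotype, recording amplitudes too, since counts can hide weakened responses. At response rate p, I need about 150/p cells. If p matches the double knockout rate, extra cultures may only add background.

4. I will compare deletion with blockade, which matters most. If effective BCTC spares slow responses that deletion removes, I should suspect impaired TRPA1.

5. If they are lost, I will try restoring them with ten minutes of 100 µM forskolin and 50 µM m-3M3FBS to activate PKA and PLC, alongside untreated cells of the same genotype. Recovery may be partial.

6. I will confirm that sensitized double knockouts stay at background while still responding to ATP.

Should our knockouts prove nearly silent, I will propose collecting the kinetics from wildtype cells under BCTC.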